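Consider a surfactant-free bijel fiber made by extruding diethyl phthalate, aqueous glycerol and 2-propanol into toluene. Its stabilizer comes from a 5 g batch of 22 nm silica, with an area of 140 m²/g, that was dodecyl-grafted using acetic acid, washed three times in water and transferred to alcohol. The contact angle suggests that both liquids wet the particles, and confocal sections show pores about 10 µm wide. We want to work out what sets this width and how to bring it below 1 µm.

As 2-propanol escapes into toluene, the liquids separate, and their domains grow until particles jam the interface. Domain width varies inversely with interfacial area per volume. For particles of diameter d, it therefore scales as d/φ, where φ is the volume fraction of particles actually lodged at the interface. The measured width thus depends on how particle surfaces behave during separation.

Those surfaces carry alkyl chains and ionizable silanols. Grafting sets the first, while the last aqueous pH influences the second even after transfer to alcohol. Three washes leave the acid-catalyzed batch near pH 3, so its silanols are barely ionized. A dried-film contact angle hardly registers this.

Here deduction needs an empirical fact. An adsorption barrier argument predicts that weak charge gives earlier jamming, yet more ionized particles give roughly tenfold finer domains. The mechanism is unproven, but it follows that pH and grafting must be set separately.

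1. Calculate silane as n = f × m × A × σ / N, using target fraction f, mass m, specific area A, silanol density σ and Avogadro's number N. With 4 silanols/nm², 13% requires 0.12 mmol/g, or 0.60 mmol here.
2. Graft at 70 °C in ethanol, water and acetic acid, then wash three times in water.
3. Add 0.1 M NaOH to a measured pH of 7–8. Avoid overshoot, as silica dissolves above pH 10.
4. Exchange twice into 2-propanol, reaching 30–40 wt%. Check for near-primary particle size and slightly more negative mobility.
5. Disperse 16 wt% particles in about 43% 2-propanol, 21% diethyl phthalate and 36% aqueous glycerol (30 wt%) by volume, and extrude into toluene.
6. Measure confocal pore widths along the full radius, since rim and core can differ.

Because the two controls interact, cast a small grid including 13% at pH 8 and 17% at pH 7. Further charge need not help, and other liquids require a new grid.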